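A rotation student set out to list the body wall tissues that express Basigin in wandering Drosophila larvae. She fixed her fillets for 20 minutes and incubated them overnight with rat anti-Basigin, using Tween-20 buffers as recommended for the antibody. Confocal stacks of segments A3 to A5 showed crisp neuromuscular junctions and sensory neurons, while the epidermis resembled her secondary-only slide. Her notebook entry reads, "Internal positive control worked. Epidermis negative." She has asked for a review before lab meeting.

The epidermal conclusion does not follow. When this antibody is added after fixation, it can miss epidermal Basigin entirely and still label junctions and neurons. Those structures show that the antibody is active, but they cannot vouch for detection in the epidermis. Epitope masking is a possible explanation, though the cause is unknown.

She should repeat the experiment with the primary ahead of the fixative. Each unfixed fillet gets 15 minutes at room temperature in antibody diluted 1:100 in saline without detergent. Three PBS rinses of 3 minutes follow, then 18 minutes in 4% paraformaldehyde with gentle shaking. Blocking and secondary incubation come afterward. She was right to choose Tween-20 over Triton X-100, but that choice alone does not restore the signal.

Her original procedure and a no-primary sample should run alongside under identical imaging conditions. She should expect labeled epidermal borders that overlap a Coracle counterstain, and should confirm them with a GFP protein trap in case live labeling has clustered the protein. For lab meeting, the epidermis should be listed as undetermined.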